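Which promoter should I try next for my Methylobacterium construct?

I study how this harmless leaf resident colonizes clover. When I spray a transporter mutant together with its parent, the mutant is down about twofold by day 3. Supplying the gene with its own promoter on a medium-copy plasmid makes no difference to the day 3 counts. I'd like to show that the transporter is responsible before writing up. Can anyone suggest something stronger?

Keep your promoter and extend the experiment before recloning. The first day a defect is visible may be too soon to see a plasmid correct it. With mild Pseudomonas syringae effector mutants, correction can take around two weeks, and strong constitutive expression can itself reduce fitness. That evidence is narrow and may not transfer to Methylobacterium, so find your own schedule.

Follow the parent's numbers on clover, then pick harvests during rapid increase, as numbers level off, and long after they have levelled. Commit to the last as your main endpoint.

Set up parent versus mutant and parent versus complemented mutant, both 1:1, plus an empty-vector control. Take at least three replicates per date, run everything three times, and score colonies for plasmid carriage.

Compute CI = (test/parent recovered) ÷ (test/parent applied). Using log CI and confidence intervals, ask whether the complemented strain beats the mutant, and whether it still falls short of CI = 1. Late recovery counts only while the plain mutant remains behind.

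If nothing improves, compete the parent with and without the construct, on leaves and in rich medium, to look for a cost.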